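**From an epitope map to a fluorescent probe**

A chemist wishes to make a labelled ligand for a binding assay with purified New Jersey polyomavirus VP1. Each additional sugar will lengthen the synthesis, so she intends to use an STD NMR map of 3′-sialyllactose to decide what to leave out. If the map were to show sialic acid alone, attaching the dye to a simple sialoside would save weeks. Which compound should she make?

A residue can be missing from an STD map and still be needed for binding. This VP1 is such a case: galactose gives no visible signal but furnishes just under a third of the buried interface, and the methyl glycoside of sialic acid shows no detectable binding at 2 mM. Trimming the probe to match the map would stake the synthesis on that fragment.

She should check unlabelled compounds first, using 27 µM protein and a 2 s saturation period. One tube holds the α-methyl glycoside at 2 mM, and another holds 3′- and 6′-sialyllactose at 1 mM apiece, resolved by the equatorial H3 of sialic acid. A blank glycoside tube then receives the parent glycan to prove that the protein works, and a blank isomer is repeated alone in case it was outcompeted.

These tests can disqualify the single sugar, but they cannot certify the disaccharide, which would need its own binding test and structural support. She should build the probe on intact 3′-sialyllactose, with the dye at the glucose end.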